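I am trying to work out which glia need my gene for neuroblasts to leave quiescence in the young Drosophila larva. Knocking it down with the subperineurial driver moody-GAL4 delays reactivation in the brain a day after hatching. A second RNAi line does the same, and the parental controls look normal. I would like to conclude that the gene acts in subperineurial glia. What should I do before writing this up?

The usual next move is another RNAi line or a rescue. Those test whether you hit the right gene, but they reuse the driver and so cannot tell you which cells matter. In the brain at 24 hours, moody-GAL4 labels most subperineurial glia and also almost half of neuropil glia. Your delay could come from either group or both. That proportion rests on limited evidence, with subtypes identified by position, so begin by counting in your own stock.

1. Cross the driver to UAS-histone-RFP and stain for Repo. Nuclei are much easier to count than tangled membranes.
2. Use the age, food and temperature of your knockdown, and image entire hemispheres. Keep the ventral nerve cord as a separate tally.
3. With the RFP channel hidden, classify every Repo-positive nucleus by location and shape. Subperineurial glia sit at the surface, cortex glia among neuroblasts and neuronal cell bodies, and neuropil glia along the neuropil border. Expect about 100 glia per hemisphere, of which roughly a fifth are cortex glia and a third are neuropil glia.
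4. Reveal the RFP. For each subtype, coverage is its labeled nuclei divided by all its nuclei. Specificity is labeled subperineurial nuclei divided by all labeled nuclei.
5. Word the claim to fit. If the expected pattern holds, write that the gene is needed in moody-GAL4-expressing cells, which here include subperineurial glia and some neuropil glia.
6. To go further, spare the neuropil glia with GAL80 or use drivers that separate the two groups, verifying each tool in the same way. A delay that persists with neuropil glia spared supports a subperineurial requirement.

Labeling only makes neuropil glia candidates, and the last step tests their role. If your gene encodes a secreted factor, remember that rescue from one cell type does not identify its normal source.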